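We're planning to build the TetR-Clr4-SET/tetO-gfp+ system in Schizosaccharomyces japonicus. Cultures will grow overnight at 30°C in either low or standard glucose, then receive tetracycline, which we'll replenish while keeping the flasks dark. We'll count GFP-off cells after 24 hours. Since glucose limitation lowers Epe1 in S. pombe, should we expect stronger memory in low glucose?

Tetracycline breakdown would be most people's concern, but darkness and replenishment cover it.

The overnight step matters more. A treatment applied ahead of a decay measurement can change the starting level, so the endpoint mixes how much there was with how well it lasted. Your low-glucose cells might start less silenced, which would resemble forgetting. They may also divide less often, which would resemble remembering. I can't predict the net result, and either reading could be wrong.

In S. pombe, low glucose and git3Δ both weaken silencing at this reporter before release, unlike epe1Δ, even though they promote spreading at a native boundary. The evidence is thin and the cause unknown, so for your species this is something to test.

Measure both overnight cultures without tetracycline. Gate at the 99th percentile of GFP-negative cells, include an unsilenced control, and see whether the entire low-glucose distribution matches the standard one. If so, follow retention, the final off fraction divided by the initial one, against doublings as well as hours. If not, that ratio won't make the starting states comparable. Report that low glucose alters initial silencing, and that its effect on memory remains undetermined.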